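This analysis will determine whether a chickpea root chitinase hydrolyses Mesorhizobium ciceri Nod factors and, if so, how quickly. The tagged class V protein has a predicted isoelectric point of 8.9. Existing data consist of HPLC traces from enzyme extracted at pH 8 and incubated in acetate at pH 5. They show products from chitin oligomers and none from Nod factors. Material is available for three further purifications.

Every negative trace comes from a basic protein extracted within one unit of its isoelectric point and then assayed in acid. Such treatment may mask Nod factor hydrolysis despite a working chitin control, so we will classify these traces as inconclusive.

The primary analysis will use enzyme extracted and eluted at pH 7.5, immediately combined with an equal volume of glycerol, and adjusted to pH 7.0 with acetate. It will be assayed fresh in pH 7.0 phosphate, with imidazole reduced by strong dilution instead of dialysis. We will adopt these changes jointly because their individual importance is unknown. Cleavage will be scored when acylated products are confirmed by mass spectrometry and absent from empty-vector reactions.

As the precedent is limited to one enzyme, a negative will trigger tests at pH 5, 6 and 7, higher enzyme doses with imidazole controls, and alternative Nod factors.

If cleavage occurs, we will fit v = Vmax[S]/(Km + [S]) to rates measured below 25% conversion and calculate kcat = Vmax/[E]. Estimates can vary widely, so we will use three independent purifications.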